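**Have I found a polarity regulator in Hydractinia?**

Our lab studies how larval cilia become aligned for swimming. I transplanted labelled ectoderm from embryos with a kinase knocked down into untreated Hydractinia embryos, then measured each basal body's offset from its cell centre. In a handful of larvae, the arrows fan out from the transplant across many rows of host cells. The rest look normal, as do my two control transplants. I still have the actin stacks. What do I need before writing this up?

**Best answer**

Find out whether those transplants healed flush. In Clytia, incompletely integrated tissue can behave as an aboral pole and redirect distant cells with no candidate knocked down. A dramatic pattern in a minority fits that explanation, and two controls could easily miss it.

Have someone score coded actin stacks without the basal body channel, using side views of unsquashed specimens. They should flag raised grafts, rosettes, and smooth edges surrounded by stretched cells, relative to unoperated larvae. Add more matched controls, report the flagged fraction in each group, and test the kinase using only flush, unflagged grafts, counting each larva once.

Then examine the flanks. Clytia's artefactual poles are radial, whereas its core polarity knockdowns reverse aboral neighbours and spare oral and lateral ones. Record position too, since a nearby Wnt3 source can hide that reversal.

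The Clytia evidence is slim, and your species may differ. If the fan appears around well-integrated knockdowns, is absent from controls, and recurs in flat mosaics made by blastomere injection, it may well be real.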